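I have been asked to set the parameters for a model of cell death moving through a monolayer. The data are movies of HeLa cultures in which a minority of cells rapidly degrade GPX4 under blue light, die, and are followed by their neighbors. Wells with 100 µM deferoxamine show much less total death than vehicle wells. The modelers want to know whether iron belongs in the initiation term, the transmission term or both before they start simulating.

I cannot assign either term from total death. Deferoxamine enters cells poorly, so it can stop transmission while the initiating cells still die, probably using internal iron. Even rescoring the movies could leave me wrongly modeling initiation as independent of iron, and hours of preincubation are unlikely to help.

The initiation term needs a run with membrane-permeable 2,2′-bipyridyl. I will request 100 µM, present from 30–60 minutes before light until imaging ends, alongside 0.1% DMSO and 100 µM deferoxamine. I will mark expressing cells beforehand, since their tag gets degraded, then compare areas under the death curves separately for initiators and neighbors.

If bipyridyl protects initiators, iron goes into initiation. Deferoxamine protecting only neighbors would suggest an extracellular iron requirement for transmission.

Because bipyridyl binds other metals, I also want rescue by 3–5 µM ferrostatin-1 given before light. Further controls must show that GPX4 still disappears, bipyridyl is tolerated in darkness, and light spares cells with a degron-free construct. Results differ among labs, so both terms stay provisional until we check our own cultures.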